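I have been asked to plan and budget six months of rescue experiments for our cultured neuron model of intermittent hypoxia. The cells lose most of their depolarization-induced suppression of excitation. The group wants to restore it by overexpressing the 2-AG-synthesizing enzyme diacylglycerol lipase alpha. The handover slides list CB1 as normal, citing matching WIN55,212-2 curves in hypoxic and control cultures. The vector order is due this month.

The only evidence for normal CB1 comes from WIN, a high-efficacy agonist. Its potency and maximum can both be preserved despite badly weakened signaling, probably through receptor reserve. We could spend six months boosting an enzyme that was never at fault.

I will make the order conditional on a pilot in sister cultures. It will compare 2-AG (about 0.1–10 µM), which bypasses the enzyme, the partial agonist THC (about 0.01–1 µM), and WIN. All recordings will use 0.1 Hz, because rapid stimulation undercuts partial agonists. I will convert amplitudes to inhibition with 100 × (1 − drug/baseline) and extract EC50 and maximum from logistic fits. Findings elsewhere are mixed, so the pilot also checks whether WIN misleads in our model at all.

If all three curves match controls, supply is the sensible target and I will order the vector. If 2-AG and THC fall short, the budget moves to CB1 function, beginning with a degradation control using submaximal 2-AG and 1 µM JZL184.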